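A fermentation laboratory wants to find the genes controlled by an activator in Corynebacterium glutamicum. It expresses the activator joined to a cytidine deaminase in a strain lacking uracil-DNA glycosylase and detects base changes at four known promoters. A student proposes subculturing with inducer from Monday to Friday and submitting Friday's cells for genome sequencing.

**1. The usual forecast, 1 − exp(−kt), favors Friday but ignores differences in growth. Why does that matter?**

The measured fraction depends on which cells leave descendants. If edited cells grow more slowly, their share can shrink faster than new editing restores it. Even neutral edits suffer when they share a genome with harmful ones. This is the likely, though unconfirmed, reason that signal can fall across promoters under continuous induction.

**2. How should the student choose a sample?**

She should induce near OD600 1.0, make fivefold dilutions into fresh inducer at 12-hour intervals, and keep a pellet each time. She should then Sanger sequence the known promoters, both strong and weak, plot each one's most edited base against time, and submit the pellets from the top of the curves.

**3. Editing can peak near 24 hours in Pseudomonas. Can she simply adopt that time?**

It is a reasonable fallback if no pilot is possible. However, her host may differ in growth rate, editing rate and the cost of mutations, so she should sample on both sides of 24 hours to find its own optimum.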